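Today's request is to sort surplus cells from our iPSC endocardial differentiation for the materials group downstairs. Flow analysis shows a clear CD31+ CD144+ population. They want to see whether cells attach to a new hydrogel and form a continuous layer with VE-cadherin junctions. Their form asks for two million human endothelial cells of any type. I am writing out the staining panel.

These cultures can contain vascular as well as endocardial cells, which matters when a result will be attributed to endocardium or valves. For that kind of job, I would collect the LEPR+ CLDN5− subset. This form accepts any endothelium, however, so vascular cells are a legitimate part of the product. Subdividing would only cost yield and antibody.

I will stain for viability, CD31 and CD144, collect the live double-positive singlets, and rerun a small aliquot to check purity. The tube will go downstairs labeled as iPSC-derived endothelial cells.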